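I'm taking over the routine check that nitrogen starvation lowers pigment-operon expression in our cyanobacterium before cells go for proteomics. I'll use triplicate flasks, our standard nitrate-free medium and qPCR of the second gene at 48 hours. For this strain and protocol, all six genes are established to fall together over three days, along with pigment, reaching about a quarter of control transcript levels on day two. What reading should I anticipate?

One transcript will be answering for six. That can go wrong when the only grounds are that the genes share an operon, because neighbours may react to starvation in opposite directions, or not at all. The marker's behaviour then gets credited to genes that did something else.

Here the grounds are stronger. Agreement among all six is already established in the same strain, under the same treatment, over a period that includes my harvest. Those are the conditions under which a single marker is adequate.

A fourfold drop means that ΔCq should be about two cycles higher in starved cells, assuming near-perfect efficiency, giving a log2 fold change near −2. I'll assay the second gene as usual, and take that result as confirmation that the operon is down.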